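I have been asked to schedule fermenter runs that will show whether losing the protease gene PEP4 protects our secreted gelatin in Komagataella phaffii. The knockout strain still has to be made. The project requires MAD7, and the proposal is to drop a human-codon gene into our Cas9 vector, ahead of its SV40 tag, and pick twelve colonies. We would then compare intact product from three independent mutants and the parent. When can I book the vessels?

My date depends on finding three real knockouts, and this vector is a poor way to get them. At GUT1, human-codon MAD7 with an SV40 nuclear localization signal averages a few percent disruption. At that rate, twelve colonies would usually give me one mutant or none. Using the signal from the yeast's Set7 protein lifts the GUT1 figure above half.

So I will order the human-codon gene with a single Set7 signal at its C terminus and remove SV40. I can't count on the same gain at PEP4, but the change is cheap. Other loci often edit much less well than GUT1, so I will also pick several dozen colonies.

I need at least two guides beside TTTN motifs, as one could be dead. A validated GUT1 guide run alongside, scored by poor growth on glycerol, will tell me whether the construct is active. I must also sequence PEP4, since an in-frame edit could leave working protease and spoil the product comparison.

I will book the vessels once I have three confirmed frameshift clones.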